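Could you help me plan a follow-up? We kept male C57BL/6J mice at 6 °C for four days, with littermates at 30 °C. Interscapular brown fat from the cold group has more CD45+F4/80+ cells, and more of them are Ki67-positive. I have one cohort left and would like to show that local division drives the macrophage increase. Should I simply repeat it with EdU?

First identify the dividing cells, because EdU in that gate would be equally ambiguous. Cold expands monocyte-derived dendritic cells, which also carry F4/80, and limited transcript evidence places proliferation mainly in dendritic cells. Exclude eosinophils and monocytes, gate CD64+MerTK+ macrophages, and find CD11c+MHCII+ dendritic cells among the rest. Give a two-hour EdU pulse on day four, then compare each population's counts and labelling between temperatures. Claim macrophage division only if labelling rises with dendritic cells removed. Until then, report cycling among "F4/80+ myeloid cells", with dendritic cells the likely contributors.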